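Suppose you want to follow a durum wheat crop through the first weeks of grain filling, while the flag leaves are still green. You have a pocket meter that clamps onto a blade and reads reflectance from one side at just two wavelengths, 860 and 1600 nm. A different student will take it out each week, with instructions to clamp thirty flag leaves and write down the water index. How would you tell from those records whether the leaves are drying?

You must first tell everyone which side to measure. The lower face of these leaves reads wetter on 1600 nm indices, so if one student favours the underside and the next favours the top, you can get apparent drying with no water lost. With full spectra, you could handle mixed faces by fitting the PROSPECT 5 model for equivalent water thickness, which shows no detectable face effect in this material. Two bands will not support that fit. So have every student measure the upper face and record that they did.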